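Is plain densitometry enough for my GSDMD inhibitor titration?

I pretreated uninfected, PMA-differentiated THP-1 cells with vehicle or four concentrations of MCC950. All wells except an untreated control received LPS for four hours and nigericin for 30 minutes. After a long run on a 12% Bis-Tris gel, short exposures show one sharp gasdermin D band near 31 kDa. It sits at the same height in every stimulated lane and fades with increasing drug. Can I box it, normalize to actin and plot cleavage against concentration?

Yes, go ahead as you propose.

Assigning this band becomes a problem in THP-1 cells infected with mycobacteria, where two gasdermin D fragments can run at 30–32 kDa and only one matches the pore-forming product. Approximate size and a second antibody cannot settle the matter there, so an LPS plus nigericin lane is needed to show which to measure. Your cells are uninfected, and your vehicle lane already is that standard preparation. You also have a single, well-resolved band at the same position throughout, so no further identification is needed.

Draw equal-sized boxes on an unsaturated exposure, subtract local background, and divide each value by the actin signal from its lane. Then calculate:

Percent cleavage remaining = 100 × (band/actin with drug) ÷ (band/actin with vehicle).

Use the stimulated vehicle lane as the denominator, because the untreated control will probably be at background. Plot the percentages from independent repeats against log concentration. Label the axis as GSDMD cleavage, since a claim about cell death would need its own readout, such as LDH release.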